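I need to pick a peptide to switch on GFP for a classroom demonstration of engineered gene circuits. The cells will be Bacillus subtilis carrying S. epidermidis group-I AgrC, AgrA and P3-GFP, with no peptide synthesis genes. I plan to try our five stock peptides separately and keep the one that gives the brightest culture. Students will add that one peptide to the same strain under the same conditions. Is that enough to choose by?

Single additions mislead when I use this receiver to say what a peptide does in staphylococci, since some native inhibitors turn it on. Here, though, the receiver is the final application. The class will use the same cells with one peptide and no competing signal, so my screen measures exactly what they need. A peptide that lights up these cells will serve, whatever it does in S. epidermidis. I will test the five separately beside a vehicle control and choose the one that is reliably brightest.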